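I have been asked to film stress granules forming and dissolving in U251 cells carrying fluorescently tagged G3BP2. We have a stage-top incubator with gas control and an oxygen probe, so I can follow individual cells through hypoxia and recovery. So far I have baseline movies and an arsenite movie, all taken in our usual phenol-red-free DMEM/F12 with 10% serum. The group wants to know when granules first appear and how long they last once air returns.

My first impulse is to keep the imaging medium and just change the gas. But DMEM/F12 carries about 0.5 mM sodium pyruvate, which can stop hypoxic granules from forming. That applies on a microscope as much as in a chamber, and I could film hours of diffuse fluorescence. The arsenite movie only shows that I can see granules. Bubbling nitrogen through the medium would leave the pyruvate there too.

So the medium comes first. I will grow the cells normally, then rinse about an hour before hypoxia and change to high-glucose DMEM with glutamine and without pyruvate. They can keep their 10% serum. Any drug or vehicle goes in then, and normoxic dishes get identical handling.

Just before gassing, I will draw off half the medium to reduce dissolved oxygen. I will flush for ten minutes with nitrogen containing 5% CO2 and confirm that the probe reads below 1%. For this established line, I will start with two hours in total, reflushing halfway unless the gas flows continuously. Then I will restore air and film two hours of recovery, imaging frequently at first because granules usually disperse within 15–30 minutes.

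One tag cannot establish what the foci are, so I will fix matching dishes immediately after hypoxia and at intervals during recovery, then stain for TIAR and G3BP2. I need about ten fields and at least 100 cells per condition, in triplicate, to report the percentage with double-positive cytoplasmic foci and the granules per positive cell.

The evidence for pyruvate's effect is slim, and I do not know the inhibitory concentration in our cells. My pilot will therefore cross hypoxia and normoxia with our usual medium, the pyruvate-free medium, and that medium plus 1 mM pyruvate. If the add-back suppresses granules, I will titrate downward. I will keep the shortest exposure that gives a clear response while normoxic cells stay negative.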